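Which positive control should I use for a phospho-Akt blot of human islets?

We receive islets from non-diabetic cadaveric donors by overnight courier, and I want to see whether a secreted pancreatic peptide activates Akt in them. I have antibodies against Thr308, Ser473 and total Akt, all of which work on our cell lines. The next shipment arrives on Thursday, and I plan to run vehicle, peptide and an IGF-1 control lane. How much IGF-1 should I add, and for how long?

Those three lanes could lead you to blame good antibodies or dismiss an active peptide. Shipped human islets often barely respond to insulin or IGF-1, even when the donor had no diabetes. Part of the reason is chronically active mTOR/S6K1, which feeds back on IRS proteins and disconnects the receptor from Akt. Extra ligand is unlikely to overcome a block below the receptor, so lower mTOR activity while you stimulate. The insulin sensitizer MSDC-0160 is one way to do that.

1. Let the islets recover overnight at 37°C in CMRL-1066 with 10% serum and about 5 mM glucose.
2. Handpick 150 per condition into 1 mL of the same medium. You need not starve them. Leave out lithium, which can block the rescue.
3. Prepare vehicle, 100 ng/mL IGF-1, MSDC-0160, and both agents together. The combination is your positive control.
4. On the first run, try 10, 20 and 50 µM MSDC-0160. Afterward, use the lowest dose that clearly raises both Thr308 and Ser473.
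5. Incubate for 90 minutes at 37°C, wash cold, and sonicate in lysis buffer with phosphatase and protease inhibitors.
6. Divide each phospho-Akt signal by total Akt, then by that donor's vehicle ratio.

In resistant islets, the combination should beat both vehicle and IGF-1 alone. Phospho-S6 (Ser235/236) should also drop relative to total S6, and you should revisit the dose if it does not. Pretreating with the PI3K inhibitor LY294002 should eliminate the Akt increase. Run your peptide with and without IGF-1, since it could look inert alone if it acts as a sensitizer.

Support for this rescue is thin, and experience differs between labs, so check it in your preparations. Include a brief IGF-1 pulse after starvation in the pilot. If ligand alone works reproducibly, you can drop the sensitizer.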